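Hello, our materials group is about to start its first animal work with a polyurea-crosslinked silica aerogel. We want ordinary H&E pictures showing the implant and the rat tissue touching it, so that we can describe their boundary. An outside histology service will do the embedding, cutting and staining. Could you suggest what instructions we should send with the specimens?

Your most important instruction is "Mount on egg albumin-coated glass slides." Newcomers Supply is one source. A service will otherwise probably use poly-L-lysine, silane or Superfrost slides. The aerogel adheres poorly to all three and readily detaches early in H&E, taking half your boundary with it. On albumin, it stays through coverslipping.

Ask for the following sequence.

1. Fix in formaldehyde, embed in paraffin and cut at 5 µm. The material is hard, so allow several attempts for an even section.
2. From one block with exposed implant, place several alternating sections on the service's usual slides and on albumin slides.
3. Dry and stain them together, noting whether aerogel is present before dewaxing and after coverslipping.
4. If it is missing before dewaxing, correct the cutting or transfer. If only albumin keeps it, use albumin. If both keep it, either will do. If neither does, hold the batch, because albumin alone is not enough.

Tell whoever reads the slides never to call a gap alone degradation. Have such blocks recut onto albumin, and release the full batch once the trial slides retain the implant.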